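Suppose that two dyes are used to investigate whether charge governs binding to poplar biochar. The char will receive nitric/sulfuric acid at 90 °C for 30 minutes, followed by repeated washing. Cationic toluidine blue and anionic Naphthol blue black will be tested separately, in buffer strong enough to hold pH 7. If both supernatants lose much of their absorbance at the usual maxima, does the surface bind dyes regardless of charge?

Residual acid changing the pH is the familiar concern, but the buffer disposes of it. Less obviously, the material that produces the effect also has access to the means of detecting it. A crude material can contribute substances that weaken a signal while the thing measured is still present. Plant biologists meet this when caterpillar secretions stimulate peroxide production in leaves and simultaneously suppress the light that would reveal it.

In this experiment the char supplies the extra substances, and dye absorbance is the vulnerable signal. Both dyes could seem to leave solution while partly remaining there. Adsorption would probably be exaggerated, and an interaction in the liquid would be mistaken for a property of the surface.

Agreement between the dyes is no protection. Severely oxidized biochar can release brown fragments after repeated washing, and these shift both dyes' bands about 35 nm toward the red, apparently by binding them. Subtracting a biochar-only blank leaves that change uncorrected.

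Withhold both percentages and the conclusion about charge. Prepare dye-free leachate at the same dose and contact time, and subtract its full spectrum from each test spectrum. Each band must match its dye-only control in position and shape, within replicate scatter. Where it does not, obtaining a number requires a separately validated method, such as chromatography with spike recovery.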